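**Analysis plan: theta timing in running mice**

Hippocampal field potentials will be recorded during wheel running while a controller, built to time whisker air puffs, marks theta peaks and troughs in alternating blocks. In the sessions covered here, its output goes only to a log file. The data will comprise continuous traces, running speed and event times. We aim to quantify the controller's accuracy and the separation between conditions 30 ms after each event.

**Choice of estimator.** We will use conventional zero-phase filtering with a Hilbert transform. A causal estimator would be needed if puffs were delivered, because a later sensory response could spread backward through the filter and make correctly opposed conditions appear to merge. Here the events are only logged. The animal receives nothing, so the samples on both sides of each event contain ongoing activity alone.

**Processing.** Each mouse's theta frequency f will be taken from its running spectrum after removal of the 1/f trend. Continuous traces will be filtered in both directions between 0.75f and 1.25f. Events near artifacts, file boundaries or pauses in running will be excluded. Analytic phase will be read at 0 and 30 ms.

**Outcomes.** Accuracy will be summarized by the mean of exp(i × (measured − target)) at 0 ms, in radians, with its angle reported as bias and its length as consistency. Separation will be the difference between the conditions' circular means, calculated per mouse. We expect it to stay near 180° at 30 ms.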